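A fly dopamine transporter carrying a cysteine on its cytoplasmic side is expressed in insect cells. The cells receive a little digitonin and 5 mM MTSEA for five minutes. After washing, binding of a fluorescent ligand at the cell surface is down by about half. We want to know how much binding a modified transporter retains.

Let f be the fraction of transporters modified and e the fraction of binding each loses. Remaining binding is (1 − f) + f(1 − e), so inhibition equals f × e. Half inhibition could mean that all transporters are half impaired or that half are fully blocked.

After time t, f = 1 − exp(−kCt), where k is the rate constant and C is the reagent concentration at the cysteine. Although MTSEA is nominally permeant, the membrane can hold C far below the bath concentration. Finding e requires removing that barrier.

Cross a digitonin series, from zero to beyond 25 μg/mL, with 1 μM to 5 mM MTSEA. Treat for five minutes, wash, and divide specific membrane binding by that of reagent-free cells given equal detergent. Choose the lowest dose that maximizes inhibition while preserving binding, since mammalian doses may not transfer. Confirm that the parent lacking the cysteine reacts much more slowly.

Inhibition estimates e only once it plateaus with both detergent and reagent. Setting f to one half then gives k = ln(2)/(t × IC50), using seconds and molar units.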